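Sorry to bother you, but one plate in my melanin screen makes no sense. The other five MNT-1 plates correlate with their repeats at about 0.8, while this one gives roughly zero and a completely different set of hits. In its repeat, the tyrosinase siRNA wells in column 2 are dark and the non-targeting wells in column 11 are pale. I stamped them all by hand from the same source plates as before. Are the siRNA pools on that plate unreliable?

The pools are probably fine. My best bet is that the repeat plate was rotated 180 degrees, during either stamping or reading. On a 96-well plate, that swaps columns 2 and 11, which would explain why your tyrosinase wells are dark when they should be pale, and vice versa. It also puts every sample at the wrong address, giving zero correlation and different hits.

You can test this with the data you have. In a copy of the repeat, reverse both rows and columns, so that A1 becomes H12 and B2 becomes G11. Renormalise using the corrected controls and recalculate the correlation. If it rises to around 0.8 and the hits line up, you have your answer.

To find where it happened, look at the plate or a photograph of it, if you still have either. With A1 at the top left, pale wells in column 2 mean it went into the reader backwards, while pale wells in column 11 mean the source or destination was turned during stamping.

If rotation doesn't restore the correlation, try reversing only the columns, which can happen when you transfer column by column with a multichannel. Failing that, compare it in both orientations against the other five plates, in case it was also mislabelled. If nothing matches, stamp that one plate again from the same source.

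If the correction works cleanly, it is reasonable to use the data, because the controls give you independent evidence of the error. Keep the raw file, record the change, and confirm those hits with the rest. For the next run, mark the A1 corner of every plate and add a tyrosinase well in an asymmetric position that differs for each source plate, so both rotations and swaps are obvious.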